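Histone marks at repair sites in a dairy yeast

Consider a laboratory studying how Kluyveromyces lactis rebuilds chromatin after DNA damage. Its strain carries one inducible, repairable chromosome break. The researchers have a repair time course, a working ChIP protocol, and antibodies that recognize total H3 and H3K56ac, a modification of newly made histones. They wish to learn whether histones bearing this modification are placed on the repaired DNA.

A modification can be delivered steadily yet never accumulate. In Saccharomyces cerevisiae, sirtuins apparently clear H3K56ac from a repaired break so rapidly that the signal per H3 remains nearly constant, despite checkpoint activation. An untreated time course could therefore miss deposition in K. lactis too. The evidence is narrow, and its relevance to another species must be tested by inhibiting removal.

Matched cultures are grown with and without nicotinamide, supplied from before reassembly through the final sample. A starting dose is 25 mM, with activity confirmed by a bulk H3K56ac immunoblot. Cutting, repair and Rad53 phosphorylation are monitored in both. Samples are clustered around the onset of repair product, because even the protected signal may soon decline.

From each chromatin preparation, (H3K56ac IP/input)/(H3 IP/input) is determined about 0.6 kb from the break and at an intact locus. Each locus is plotted separately against its precut baseline. A short-lived, inhibitor-dependent increase restricted to the break suggests deposition followed by deacetylation. Reassembly itself is assessed from the loss and return of total H3.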